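A treatment can ruin most of a thing and spare the part that gets detected. Two items in my reading show this.

The detergent Empigen is supposed to strip away proteins that hold RNA only indirectly. But the exon junction complex, deposited during splicing, locks around RNA, so even an indirectly attached subunit still pulls RNA down. Reading that recovery as proof of direct contact would be wrong.

Alkali separates DNA strands, while transposase-based sequencing libraries need them paired. Nevertheless, some alkaline extracts of tuberculosis cultures sequence well after clean-up. Enough usable DNA survives or re-forms, by an unknown route, so a good library doesn't mean that the alkali was omitted.

Now for my own job.

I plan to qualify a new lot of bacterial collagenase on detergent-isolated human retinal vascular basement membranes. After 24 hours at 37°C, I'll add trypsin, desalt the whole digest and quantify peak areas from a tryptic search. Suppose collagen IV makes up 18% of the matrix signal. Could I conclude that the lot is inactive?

Collagenase corresponds to the detergent or alkali, and collagen peptides to the signal that supposedly can't remain. Its helical fragments do escape the search, but the resistant NC1 end domains probably yield intense peptides anyway. I'd be underestimating what a successful digestion leaves, and might reject good enzyme.

With working collagenase, collagen IV remains a leading component of these digests, at roughly 13–21% of matrix peak area, so 18% would be ordinary. I'll judge the lot by spinning the final digest and checking microscopically for residue, since trypsin alone won't dissolve these membranes. Then I'll look for prominent collagen IV, with α1:α2 near 2:1, as a rough sign that the workflow is behaving.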